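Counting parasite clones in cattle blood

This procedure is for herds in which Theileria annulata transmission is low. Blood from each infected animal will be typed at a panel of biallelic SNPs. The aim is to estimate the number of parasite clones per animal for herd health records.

Heterozygous calls arise when haploid clones in one animal carry different alleles.

1. Give THE REAL McCOIL's categorical method a locally realistic maxCOI. At 20, starting from 15, some single-clone samples without heterozygous calls score in the teens, whereas capping at the true maximum improves accuracy. This is known from low-transmission Plasmodium falciparum simulations and is applied to cattle as a precaution.
2. Start within the cap and log both values, because settings affect estimates.
3. Check animals lacking heterozygous calls, which should score about 1. Record high scores among them as likely artifacts.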